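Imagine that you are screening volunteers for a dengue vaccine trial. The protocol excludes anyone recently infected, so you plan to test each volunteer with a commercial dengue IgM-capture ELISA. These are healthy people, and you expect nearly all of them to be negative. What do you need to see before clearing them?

Notice that a failed assay would give you just the answer you expect. One chikungunya kit's controls light up without detection antibody, so they pass when that reagent weakens and true positives disappear. Your dengue kit needs checking too.

Give every plate an independently confirmed dengue IgM serum. If it isn't positive, set the negatives aside and retest with another lot or assay. And because a kit can find that serum yet miss most others, make each lot detect several known positives, weak to strong. Clear nobody until those checks and the kit controls pass.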